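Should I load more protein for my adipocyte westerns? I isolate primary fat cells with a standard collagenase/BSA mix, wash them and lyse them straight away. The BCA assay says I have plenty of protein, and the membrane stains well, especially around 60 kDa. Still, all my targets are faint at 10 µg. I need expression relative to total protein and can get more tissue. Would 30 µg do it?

Make fresh lysates with no BSA at any stage, including the collagenase step. Your strong band is probably albumin from the isolation, which an anti-BSA blot can confirm. If it accounts for a fraction f of the measured protein, you are really loading 10 × (1 − f) µg from the cells.

Tripling the load triples the albumin too, leaving your normalized values just as low. A few more washes are also unreliable, because adipocytes supply so little protein that tiny residues count. Those residues can even bind antibodies and mimic a target such as GLUT4.

With the new lysate, run a series from 2.5 to 20 µg and image total protein right after transfer. Divide each lane's fraction of the summed signal by its fraction of the summed load. Values near 1 mean the response is proportional, and about 10 µg should then be a sensible load.

Yield without BSA has not been widely checked, so try both buffers on one divided sample. Validate separately before using such cells for culture or functional work.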